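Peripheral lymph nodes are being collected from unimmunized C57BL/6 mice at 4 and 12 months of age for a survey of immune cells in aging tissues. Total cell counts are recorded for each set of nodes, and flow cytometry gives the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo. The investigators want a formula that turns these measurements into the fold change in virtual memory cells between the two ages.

Split the gate by Ly49 in every mouse, and calculate the fold change from the Ly49− cells alone. The reason follows from what the cytometer counts.

Virtual memory cells (TVM) and Ly49+ CD8 regulatory T cells both meet the three marker criteria. If their frequencies among CD8 cells are V and R, the gate reports G = V + R. Define the Ly49+ share as f = R/G. Then V = G × (1 − f), and the comparison between ages becomes:

V₁₂/V₄ = (G₁₂/G₄) × (1 − f₁₂)/(1 − f₄).

The raw ratio is therefore right only when f is equal at both ages. That is unsafe to assume. In spleen, the regulatory population is substantial and crests around 10–12 months, whereas TVM continue rising into old age. Nor need f match across genotypes, because only TVM appear to require T-bet.

To obtain f, give anti-Ly49C/F/I/H (clone 14B11) a dedicated channel, adding Ly49A and Ly49G2 if you need stricter exclusion. Select live singlet CD3+ CD8β+ lymphocytes, followed by CD44hi and then CD122hi CD49dlo events. Place the Ly49 boundary with naive CD8 cells as negatives and NK cells as positives. Divide the Ly49+ events by all events in the gate.

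Calculate V and R for each animal before averaging, and multiply each by that animal's total node CD8 count to obtain cell numbers. Stain a fixed portion for Helios, which should concentrate in the Ly49+ fraction, as Foxp3 does not mark these cells. R remains an approximation of the regulatory population because the identity of Ly49+ Helios− cells is unresolved.

The algebra holds for any tissue, but the biology comes from spleen, and laboratories do not all agree on it. Run spleens from the same animals and compare f and Helios staining before applying these labels to the nodes.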